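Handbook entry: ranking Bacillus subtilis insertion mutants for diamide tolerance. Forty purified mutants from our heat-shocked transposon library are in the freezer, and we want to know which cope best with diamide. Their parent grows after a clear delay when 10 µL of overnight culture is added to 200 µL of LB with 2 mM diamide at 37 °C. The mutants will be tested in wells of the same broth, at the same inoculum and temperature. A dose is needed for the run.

Most people would reuse 2 mM, and here that is right. Borrowing a dose fails when cells move from broth to agar, where the selective concentration can be about tenfold lower. The likely reason is that a liquid culture consumes diamide collectively, while scattered cells face continual resupply by diffusion. These mutants stay in broth at the density already tested, so proceed as usual.

1. Grow overnight cultures to similar densities, because the delay depends on cell number.
2. Add 10 µL of each to 200 µL of LB with 2 mM diamide. Prepare it fresh, because heat and light degrade diamide.
3. Include at least three parental wells per plate to measure ordinary variation.
4. Record the time to OD600 0.5 over 30 hours, so that slow recoveries are captured.
5. Shortlist mutants more than one standard deviation faster than the parental mean. Rank by mutant time divided by parental time, which puts plates on a common scale.
6. Map insertions and retest clean deletions at several doses, because rankings can change.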